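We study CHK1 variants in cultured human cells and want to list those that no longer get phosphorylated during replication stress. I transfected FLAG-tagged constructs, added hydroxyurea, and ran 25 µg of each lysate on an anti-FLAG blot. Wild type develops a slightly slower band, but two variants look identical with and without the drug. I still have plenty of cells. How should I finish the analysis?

Keep both variants off the list for now. The phosphorylated share of an overexpressed protein may be small, and a variant with a still smaller share could look unchanged beside a visibly shifted wild type. You need to enrich the protein and probe for the phosphate itself.

1. Prepare treated and untreated cells carrying each variant, wild type, S345A or empty vector.
2. Lyse them cold with phosphatase and protease inhibitors.
3. Immunoprecipitate FLAG from a large input, checking the supernatant for depletion. About 10 mg of protein is used for fission yeast Chk1. That amount is not established for your cells, so dilute a treated wild-type sample to see how weak a signal you can detect.
4. Blot half of the eluate with an antibody against human phospho-S345 CHK1 and half for FLAG.

A band that hydroxyurea reproducibly induces on the phospho-blot is positive at any strength. List a variant as lacking detectable S345 phosphorylation only when that band is missing despite comparable recovery, a responding wild type and blank negative controls. Repeat any sample with poor recovery.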